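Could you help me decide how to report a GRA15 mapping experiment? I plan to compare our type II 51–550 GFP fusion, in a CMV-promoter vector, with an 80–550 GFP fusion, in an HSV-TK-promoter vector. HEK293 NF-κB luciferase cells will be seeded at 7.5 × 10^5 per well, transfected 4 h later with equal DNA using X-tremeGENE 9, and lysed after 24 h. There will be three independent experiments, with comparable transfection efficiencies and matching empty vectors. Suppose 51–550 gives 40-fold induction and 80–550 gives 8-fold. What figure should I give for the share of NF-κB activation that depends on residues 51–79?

The tempting figure is about 80%, or 82% after subtracting baseline (32/39). That assumes the two proteins accumulate to similar levels, which is unlikely here. CMV is much stronger than HSV-TK in HEK293 cells, often by roughly tenfold or more, and truncation could also alter stability. Lower expression alone could therefore explain the entire fivefold gap, even if residues 51–79 contribute nothing. Equal DNA, comparable transfection and matching empty vectors do not correct for this.

Put both fusions in the same vector, titrate the DNA, and compare induction at matched protein levels on a GFP blot. Until then, report that both constructs activate NF-κB, and assign no percentage to residues 51–79.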